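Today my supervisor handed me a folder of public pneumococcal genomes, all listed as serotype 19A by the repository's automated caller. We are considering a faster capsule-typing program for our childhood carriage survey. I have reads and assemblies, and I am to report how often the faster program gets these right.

I'll rerun the repository's caller first and score against both versions. Stored Salmonella calls can differ from local ones by a few percent, mostly one way, creating most of another tool's apparent errors. Whether pneumococci behave similarly is something my rerun must show.

For conflicts, I'll build capsule-gene trees with confirmed references and cluster core alleles and gene content, relabelling only where these support my local call. I won't let the nearest core-genome match supply the name, because a close relative can have a different capsule.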